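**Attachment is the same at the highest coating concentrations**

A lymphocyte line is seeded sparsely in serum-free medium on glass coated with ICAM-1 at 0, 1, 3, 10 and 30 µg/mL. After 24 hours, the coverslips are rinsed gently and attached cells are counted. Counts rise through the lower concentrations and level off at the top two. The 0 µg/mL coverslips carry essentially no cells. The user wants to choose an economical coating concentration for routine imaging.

A level response can mislead when the glass supports attachment by itself, apparently because cells deposit proteins on it. That can happen within a day, even in sparse cultures without serum. Measuring density dependence then calls for a polyethylene glycol background, with oriented protein tethered to anchors of known spacing.

Here, however, the uncoated coverslips are empty after the full culture period. There is no background attachment to conceal the coating's effect, and the rising counts show that the assay responds to it. Read the plateau as ordinary saturation and finish the titration as usual.

1. Repeat the series with independent cultures, adding concentrations between 3 and 10 µg/mL to locate the bend.
2. Keep the glass type, cleaning, coating volume, incubation time and temperature constant.
3. Seed equal numbers of viable cells, and include an uncoated coverslip in every run.
4. At 24 hours, rinse all coverslips identically, because uneven force changes the counts.
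5. Count fields at preset positions without knowing the condition. Average the fields within each coverslip, and treat independent cultures as the replicates.
6. Plot attachment against coating concentration, showing the variation between runs.
7. Choose the lowest concentration that reliably reaches the plateau, with a modest margin for differences between protein lots.
8. Confirm that cells on this coating look healthy and stay in place during imaging.

Report the choice as a coating concentration in µg/mL. The titration does not tell you how many molecules are on the surface, or whether the plateau reflects a limit of the glass or of the cells. Neither answer is needed to choose a working recipe.

Background attachment varies between laboratories and culture systems, so look at the uncoated control again whenever the cells, medium, glass or culture time changes. While it stays empty, ordinary coating is suitable for this job.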